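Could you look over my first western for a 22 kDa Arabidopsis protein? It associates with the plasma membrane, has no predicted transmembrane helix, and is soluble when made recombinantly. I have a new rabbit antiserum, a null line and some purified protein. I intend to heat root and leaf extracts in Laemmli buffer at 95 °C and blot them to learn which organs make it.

Add unheated lanes before you score any organ as negative. Boiling can wipe out the blot signal of a small membrane-associated protein that needs no detergent for purification. That is established for *Helicobacter pylori* ComFC with one antibody. Whether your protein behaves similarly is an open question, and lacking a transmembrane helix does not settle it.

Prepare cold extracts of each organ from wild-type and null plants, with protease inhibitors. Add Laemmli buffer, divide each sample, and boil one half. Promptly run equal amounts of both halves on the same gel. Look for a band present in the wild type and missing from the null, even if it is away from 22 kDa, because unheated proteins can migrate oddly.

If neither half gives such a band, you cannot yet say the protein is absent. Spike folded, purified protein into unheated extract to estimate how little you can detect. If the specific band is at least as strong after heating, keep your protocol. If heating weakens or removes it, survey the organs with unboiled samples.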